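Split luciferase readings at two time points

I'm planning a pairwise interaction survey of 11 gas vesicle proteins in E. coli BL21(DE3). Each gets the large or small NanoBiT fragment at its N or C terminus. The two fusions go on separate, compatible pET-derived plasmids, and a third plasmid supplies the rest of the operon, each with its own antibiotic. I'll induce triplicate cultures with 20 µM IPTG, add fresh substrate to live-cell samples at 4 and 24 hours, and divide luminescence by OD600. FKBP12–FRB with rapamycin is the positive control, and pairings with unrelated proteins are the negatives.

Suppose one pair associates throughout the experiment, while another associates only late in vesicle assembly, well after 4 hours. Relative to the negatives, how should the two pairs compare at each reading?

The pair that associates throughout should be brighter than the negatives at both 4 and 24 hours. The late pair should sit near the negatives at 4 hours and rise above them at 24, provided its association is under way by then. NanoBiT complementation is reversible and you add fresh substrate each time, so each reading reflects the complexes present at that moment.

A dark sample could also mean that one fusion was never expressed, which is plausible somewhere in a survey of this size. To upset this comparison, though, that would have to happen to one of these two pairs, and proteins that associate in the cell must have been made. A failed construct would also stay dark at both readings, so it could not imitate the late pair's rise. Expression matters when interpreting other pairs that never light up, but it does not change the prediction for these two.

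Compare each pair with negatives from the same time point, since protein levels and cell physiology will shift between 4 and 24 hours even after dividing by OD600. The persistent pair need not keep the same fold signal, and either pair could be the brighter one at the end, depending on abundance and tag geometry.

The expected pattern therefore holds: **only the persistent pair exceeds the negatives at 4 hours, and both exceed them at 24 hours.**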